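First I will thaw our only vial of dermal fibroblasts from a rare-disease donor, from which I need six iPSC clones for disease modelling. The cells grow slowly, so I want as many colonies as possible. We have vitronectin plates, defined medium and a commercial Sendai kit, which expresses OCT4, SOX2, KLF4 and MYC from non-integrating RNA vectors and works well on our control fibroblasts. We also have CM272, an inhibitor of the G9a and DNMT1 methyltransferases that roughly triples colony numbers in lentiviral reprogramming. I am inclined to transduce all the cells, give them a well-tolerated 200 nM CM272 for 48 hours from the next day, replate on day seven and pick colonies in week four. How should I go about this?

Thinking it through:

Six clones is a modest target, and the real constraint is that there is only one vial. Slow growth lowers reprogramming efficiency, so a threefold gain is attractive, but that gain was obtained with lentivirus, and I need to consider whether it carries over to Sendai.

Direct toxicity seems a minor concern, since 200 nM is well tolerated and the exposure is brief. Lasting epigenetic disturbance is conceivable, but reprogramming itself rewrites methylation extensively, and the clones will need characterizing anyway. Neither would make me drop the drug. Vitronectin and defined medium are routine, and the kit already works on the control cells.

The vector biology worries me more. A lentivirus integrates, so its expression depends on chromatin and can benefit when silencing enzymes are inhibited. Sendai stays in the cytoplasm as RNA and must keep replicating to sustain the four factors. Opening host chromatin might still help pluripotency genes switch on, but it cannot relieve silencing of a vector that has no chromatin. Moreover, inhibiting G9a and DNMT1 can derepress endogenous retroelements, whose double-stranded RNA triggers interferon signalling. Sendai is itself sensed by RIG-I, and interferon-induced proteins restrict its replication and translation. Dosing from day one to day three could thus strengthen antiviral defences just as the vectors are establishing themselves. Factor expression could fall, or infected cells could die, even at a dose that uninfected cells tolerate. The result might be fewer colonies or none, discovered weeks after the cells were spent.

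I am not certain that CM272 would do harm, but the risk is credible enough that I would leave it out. Thaw the fibroblasts, let them recover, and freeze a backup at the earliest passage possible. Then transduce the remainder, while they are actively dividing, using the standard Sendai protocol. Replate on day seven and pick around week four, as colonies become ready, taking enough to end up with six good lines.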